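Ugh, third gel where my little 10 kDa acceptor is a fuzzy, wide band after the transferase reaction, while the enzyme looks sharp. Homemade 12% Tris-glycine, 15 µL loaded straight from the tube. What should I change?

Switch to a Tris-tricine gel. On 12% Tris-glycine, a 10 kDa protein runs in or just behind the SDS and dye front, where it spreads out, while the larger enzyme resolves normally. Here is what I'd change, in order:

1. Pour a 16% tricine gel with a 4% stack, and use tricine cathode buffer. Run at about 30 V until the sample enters the gel, then 100 to 150 V, keeping it cool. A precast Bis-Tris gel with MES buffer also works. With only your current reagents, 18% Tris-glycine should help.

2. Reduce what the reaction carries into the lane, since salt and detergent distort small bands most. Try 3 to 5 µL, aiming for 0.5 to 1 µg of acceptor. If "straight from the tube" means without sample buffer, add SDS sample buffer with fresh 50 mM DTT and heat it first. If the sample is too dilute to load less, precipitate with TCA and wash with cold acetone. If your product is a thioester, omit the DTT and boiling, which can strip it.

3. Fix the gel as soon as it finishes, because small proteins diffuse and wash out. Give it 30 minutes in 40% methanol and 10% acetic acid before Coomassie, and keep destaining short.

To tell the causes apart on one gel, run untreated acceptor in a low-salt buffer, a reaction without enzyme and the full reaction side by side, with a low-range ladder. If all three and the 10 kDa marker are fuzzy, blame the gel or fixation. If only the two reaction lanes are, it's the reaction buffer.

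If only the full reaction is broad, you may be seeing modified and unmodified acceptor running close together, which could mean that the transferase is working. A time course should show one form giving way to the other, and intact mass spec will settle it if the tricine gel can't.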